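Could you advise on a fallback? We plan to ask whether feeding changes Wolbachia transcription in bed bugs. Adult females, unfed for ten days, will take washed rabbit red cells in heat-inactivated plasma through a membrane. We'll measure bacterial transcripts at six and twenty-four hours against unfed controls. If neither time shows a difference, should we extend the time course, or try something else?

Before adding times, consider that your test material has a thermal history which the real thing lacks. Biological activities fail at different temperatures, so a preparation can keep most of its contents and lose the one that counts. Yeast membranes do this in frozen storage: their proton pump weakens while other enzymes keep the assay ticking over.

Your bugs could likewise swell with a meal that lacks the relevant signal, and you'd wrongly call the symbiont unresponsive. I can only suspect that in bed bugs. In the mosquito Aedes albopictus, limited evidence shows that heated plasma alters hundreds of host genes at six hours and fails to raise Wolbachia transcripts as unheated plasma does.

Heating is therefore a treatment, and a claim about blood needs a matched unheated group. Divide each rabbit's plasma, giving half 30 minutes at 56°C and keeping half fresh or promptly frozen. Mix each 1:1 with one batch of washed cells, and run both beside unfed controls at your existing times. A response confined to the unheated meal would show that preparation had been hiding it.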